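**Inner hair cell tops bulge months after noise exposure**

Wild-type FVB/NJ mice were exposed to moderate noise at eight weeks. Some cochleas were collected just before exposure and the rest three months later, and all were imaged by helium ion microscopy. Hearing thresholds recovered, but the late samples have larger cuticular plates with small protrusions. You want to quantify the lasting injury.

**Possible cause.** The animals aged between collections. In this strain, unexposed inner hair cell plates can become enlarged and knobbed by about four months of age, even with good hearing. Helium ion imaging, like scanning electron microscopy, shows the exterior, where this change can pass for pathological swelling. A before-and-after design cannot separate them.

**Main fix.** Add sham-exposed FVB/NJ mice collected at the final age. Image the same frequency region from the same direction, log plate area and protrusions as separate measures, and base your cutoffs on the shams. Then compare the fraction of examined cells flagged in each group. If your original cutoffs flag many shams, they probably detect age.

**If doubt remains.** Prepare radial sections of exposed and sham ears for transmission electron microscopy. A solid, uniform matrix beneath the bulge fits normal aging. Breaks in the matrix, or a plate forced to the cell's edge, point to injury. Recovered thresholds cannot substitute for this check.

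**Limits.** Only one colony underlies the age pattern, and its magnitude is unsettled, so rely on your shams to establish how much change to expect.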